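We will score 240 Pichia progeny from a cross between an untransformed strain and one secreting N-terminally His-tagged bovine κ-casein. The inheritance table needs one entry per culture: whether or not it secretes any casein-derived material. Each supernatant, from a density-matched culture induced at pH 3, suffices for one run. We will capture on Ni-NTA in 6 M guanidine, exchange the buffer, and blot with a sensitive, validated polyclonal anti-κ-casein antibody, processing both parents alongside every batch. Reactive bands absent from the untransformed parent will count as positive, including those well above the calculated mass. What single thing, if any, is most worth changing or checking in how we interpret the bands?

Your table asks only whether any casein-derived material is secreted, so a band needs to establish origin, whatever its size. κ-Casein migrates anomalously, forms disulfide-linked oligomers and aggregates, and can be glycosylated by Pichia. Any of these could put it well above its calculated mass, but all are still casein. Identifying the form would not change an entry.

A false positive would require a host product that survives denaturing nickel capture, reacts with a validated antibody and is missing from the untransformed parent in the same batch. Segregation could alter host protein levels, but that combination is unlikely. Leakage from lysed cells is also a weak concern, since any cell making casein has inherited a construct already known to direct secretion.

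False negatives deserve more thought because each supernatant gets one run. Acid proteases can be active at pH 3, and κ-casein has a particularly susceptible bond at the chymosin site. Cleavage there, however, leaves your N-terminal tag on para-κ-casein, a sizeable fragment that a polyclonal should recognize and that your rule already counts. Cuts elsewhere are possible too, and this blot cannot tell you whether a given band is full length or still carries its tag. Would knowing that change an entry? Suppose a high band turned out to be a heavily glycosylated fragment with no tag at all. It would still be casein-derived material recovered from the supernatant, and the culture would still be positive. Anti-tag blots, terminal sequencing and deglycosylation would matter if you were claiming intact protein, but your table makes no such claim.

What you need is for the procedure to recover something recognizable from a secreting culture, and the secreting parent tests exactly that in every batch. Wholesale degradation, failed capture or loss during buffer exchange would blank that lane too, so you would not mistake the batch for nonsecretors. Matched densities and a sensitive polyclonal limit the chance of overlooking weaker secretors, while the untransformed parent shows which bands belong to the host.

Nothing in the interpretation needs changing. Go ahead as planned, counting specific bands as positive, including those well above the calculated mass.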